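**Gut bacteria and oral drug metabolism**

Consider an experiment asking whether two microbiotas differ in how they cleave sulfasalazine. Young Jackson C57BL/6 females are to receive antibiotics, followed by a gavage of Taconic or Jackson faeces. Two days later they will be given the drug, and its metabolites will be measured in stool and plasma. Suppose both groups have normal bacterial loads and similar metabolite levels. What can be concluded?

A quick verdict of "no microbiota effect" would describe a Taconic community that was not yet in place. In these recipients, gavage restores bacterial numbers within a day, but donor-like stool takes about a week. With co-housing, it takes one day.

Why the difference? Probably because cagemates repeatedly eat fresh donor faeces, with nothing lost in processing, although some early resemblance could be material simply passing through. The choice of method rests on the timing and does not require the explanation to be settled.

Begin with a four-week pilot in a few animals under the planned method and housing, including the drug day. Compare donor-specific and native 16S variants at the relevant gut site with those of untreated mice from each colony. Repeat for every transfer direction, since gavage may fail completely in one and co-housing cannot be presumed to repair it.

For early drug dosing, keep each recipient with an untreated, age-matched female donor. Where the schedule is flexible and donor-like stool suffices, gavage on two consecutive days, wait a week or more, and verify composition before giving the drug.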